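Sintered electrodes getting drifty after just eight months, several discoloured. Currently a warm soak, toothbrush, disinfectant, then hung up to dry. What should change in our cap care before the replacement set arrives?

Cut the soak and check your disinfectant first. Sintered pellets are porous, so long wet spells let liquid reach the wire joint, and bleach or other oxidisers attack the surface. Leftover gel is the next suspect.

- Rinse straight after recording in lukewarm running water, keeping connectors dry.
- Clear gel with a gentle water jet or very soft brush, and scrub only the plastic holders.
- Use a disinfectant approved by the cap maker, at the stated dilution, and set a timer for the contact time.
- Rinse well and finish with distilled water to prevent deposits.
- Use plastic tubs, since contact with other metals promotes corrosion.
- Blot, dry with a cool fan and store in the dark. Dry caps flat or on a ventilated form to spare the elastic, with connectors higher than the electrodes.

Darkening alone can be harmless, so test the old set by recording for ten minutes in 0.9% saline once it has settled. If thorough cleaning cures the drift, residue was responsible. Persistent drift or green deposits at the joint mean the electrode should be retired. If all channels drift together, swap the reference and ground first.

Run the same test on the new set on arrival and monthly, and avoid mixing old and new electrodes. Eight months is early unless use is very heavy, so ask about the warranty.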